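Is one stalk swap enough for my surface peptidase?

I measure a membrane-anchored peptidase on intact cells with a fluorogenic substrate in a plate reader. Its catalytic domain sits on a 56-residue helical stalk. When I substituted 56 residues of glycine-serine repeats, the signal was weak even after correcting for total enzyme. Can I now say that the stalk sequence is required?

Best answer: Not yet, because you also changed the tether's geometry. Your helix spans about 85 Å, whereas the replacement coils and can stretch to nearly 200 Å. Too much linker can hurt, just as too little can. Compare linkers of roughly 4, 30 and 56 residues with wild type, normalizing as before, and interpret whichever performs best. The middle one may recover what you lost, although that rule of thumb is little tested. Complete recovery at any length means the sequence is dispensable in your assay. Otherwise, explore lengths around your best.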